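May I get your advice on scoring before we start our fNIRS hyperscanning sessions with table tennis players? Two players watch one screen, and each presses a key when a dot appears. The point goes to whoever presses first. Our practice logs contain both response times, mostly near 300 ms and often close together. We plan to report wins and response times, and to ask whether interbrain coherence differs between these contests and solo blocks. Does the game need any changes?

You can keep the game as it is. Fast, similar responses cause trouble when partners share a win for a gap below (RT1 + RT2)/8, where RT is response time, and that win is read as coordination. Independent racers often meet that margin, which is the reason for narrowing it at short RTs and warning players that speed makes the task harder. Results with that remedy are mixed, so anyone adopting it should pilot it first.

In your game, the point goes to the first press. Racing is the behavior you intend to measure, and a small gap earns nothing. A speed penalty would work against your question.

Measure RTs from dot onset, award the point to the earlier valid press, and penalize false starts and misses. Check that both keyboards have the same latency, then report wins and RT distributions. Choose the coherence band from the spectrum averaged across contest and solo blocks. Since both players see the same dot, subtract the coherence of pairs who never played together, and then compare the conditions as planned.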